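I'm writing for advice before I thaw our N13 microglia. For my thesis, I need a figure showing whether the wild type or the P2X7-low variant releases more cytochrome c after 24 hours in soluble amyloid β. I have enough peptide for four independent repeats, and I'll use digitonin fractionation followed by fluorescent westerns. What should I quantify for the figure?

A cytosolic band is what remains after cytochrome c has come out of the mitochondria and some has left the cell or been broken down. In your pair, that remainder gives the wrong order. Expect the wild type to lose about a third more from its mitochondria while showing slightly less in its cytosol. It most likely exports the protein in microvesicles, although greater injury, with leakage and debris, hasn't been excluded.

Save the mitochondria, therefore. In each repeat, seed treated and untreated 10 cm dishes of both lines at 10^6 cells, and blot both fractions at 24 hours. Verify that amyloid β leaves VDAC unchanged, and express mitochondrial cytochrome c relative to it. I suggest calculating 100 × (1 − treated/untreated) for each line.

Can you count on this? For exposing the difference between these lines, yes, mitochondrial loss does that. As an exact measure of release, no, since degradation or reduced synthesis could be part of it. Plot that percentage as your main panel, and label the axis "mitochondrial cytochrome c loss".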